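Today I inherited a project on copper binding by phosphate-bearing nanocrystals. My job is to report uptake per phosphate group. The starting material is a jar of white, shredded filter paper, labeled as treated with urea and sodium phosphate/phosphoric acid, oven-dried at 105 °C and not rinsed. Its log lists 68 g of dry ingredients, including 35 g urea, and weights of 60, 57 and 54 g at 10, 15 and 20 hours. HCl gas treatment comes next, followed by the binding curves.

A log like this arises when water has evaporated and urea is slowly decomposing, removing equal amounts in equal intervals. So the paper came out partway through its cure. I would expect a finished batch to weigh slightly more than 68 − 35 = 33 g.

If I trusted its whiteness and opened the gas valve, it would blacken at once at ambient temperature. I could not rinse that away, and I would lose the material for my copper measurements.

I will therefore restart ventilated heating at 105 °C and extend the log. The end of the straight section is too early to stop, because unstable intermediates are still breaking down. I want an almost flat curve, probably at 55 to 72 cumulative hours. Nobody knows how much residue is too much, so I will also expose a blended, air-equilibrated scrap and keep heating the remainder if it goes black.

After hydrolysis, neutralization, washing and dispersion, I will measure phosphorus by elemental analysis, since high charge blurs titration endpoints. Then I can divide moles of bound copper by moles of phosphorus.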